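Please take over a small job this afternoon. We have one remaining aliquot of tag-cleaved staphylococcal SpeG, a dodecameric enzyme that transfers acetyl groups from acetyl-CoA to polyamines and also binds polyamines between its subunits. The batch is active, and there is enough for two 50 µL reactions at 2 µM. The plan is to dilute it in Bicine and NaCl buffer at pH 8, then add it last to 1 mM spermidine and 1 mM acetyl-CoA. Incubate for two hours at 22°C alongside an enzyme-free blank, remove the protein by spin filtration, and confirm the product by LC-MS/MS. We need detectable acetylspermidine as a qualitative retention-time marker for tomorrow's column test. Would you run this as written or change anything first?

What we need tomorrow is a peak with the mass and fragments of acetylspermidine. For that, the enzyme has to turn over, the product has to pass through the filter, and enough has to ionise, so let's see whether any of those could fail.

The batch is active, pH 8 is reasonable for this chemistry, and Bicine is a tertiary amine that shouldn't compete for acetyl groups. Dilution might loosen the dodecamer, or accumulating CoA might slow it down. But even one percent conversion gives 10 µM product, which is normally plenty for LC-MS/MS, and that takes only five turnovers per enzyme in two hours.

The filter deserves more thought, since a protein that binds polyamines could carry our product away with it. If 2 µM means subunits, there are only a few micromolar binding sites. If it means dodecamers, there are 24 µM subunits, or roughly 50 µM sites counting both the catalytic and intersubunit pockets. That could matter only at low conversion, when nearly 1 mM leftover spermidine would be competing for those same pockets. At high conversion, product would swamp them. The same arithmetic rules out substrate depletion by binding, so I see no reason to denature the protein first.

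Could salt and buffer hide the peak? They can suppress an early-eluting polar compound, but I'd expect tens to hundreds of micromolar product, leaving ample signal after ordinary dilution for injection. Losing some intensity wouldn't spoil a retention marker.

Could we see a peak and mistake what it is? Some acetylation may occur without enzyme at pH 8, but the blank will show that, and the product would still be acetylspermidine. Diacetylated material has a different mass. Spermidine's two ends differ, so two monoacetyl isomers are possible, but you haven't asked for an isomer-specific standard.

None of this justifies experimenting with our last aliquot, and I'm very confident we'll get a usable marker. I'll run it as written this afternoon.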